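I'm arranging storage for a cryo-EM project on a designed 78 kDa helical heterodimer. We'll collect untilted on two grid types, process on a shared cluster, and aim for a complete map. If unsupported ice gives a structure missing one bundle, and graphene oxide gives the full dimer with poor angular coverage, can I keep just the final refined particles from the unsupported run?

You would be letting a filter tuned by the commonest objects decide what survives. Such filters tend to treat unusual but valid objects as noise. Your refined set would chiefly preserve partial dimers, while the deleted material might include whole ones at the angles you lack. That can happen with a small single protein, though I can't promise it for your design.

Keep the movies and full stack until you've checked. Strip out the major classes lacking the bundle, then run successive 2D classifications on everything else with a higher class count. Favour this over 3D classification, which may leave the forms mixed. Save any class with clear helices and the bundle, and combine it with the graphene oxide data if it broadens coverage. Leave disk space for a 30–35° trial too, since tilting, despite reduced signal and uneven success, is the next option if those views aren't there.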